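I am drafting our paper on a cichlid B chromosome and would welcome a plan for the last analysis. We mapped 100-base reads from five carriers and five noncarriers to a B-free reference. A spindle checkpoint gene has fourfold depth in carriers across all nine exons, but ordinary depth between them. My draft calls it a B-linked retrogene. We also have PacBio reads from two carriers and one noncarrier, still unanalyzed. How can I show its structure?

Hold off on the word retrogene. Complete copies give the same profile when their introns have diverged too far for short reads to align.

Map the PacBio reads with a genomic aligner. Carrier excess throughout the gene, with variants concentrated in introns, indicates complete duplicates.

Then separately realign candidate reads, including clipped and unmapped ones, with the splice-aware aligner GMAP, because ordinary settings can miss real retrocopies. Direct exon-to-exon joins support your draft.

Show the structure that explains the alignments in both carriers. If neither does, report only amplified exons.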